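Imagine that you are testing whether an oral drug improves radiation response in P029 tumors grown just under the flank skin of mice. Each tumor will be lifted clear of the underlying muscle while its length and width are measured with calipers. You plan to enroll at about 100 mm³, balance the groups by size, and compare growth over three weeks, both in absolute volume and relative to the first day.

**1. Why does it matter that these tumors can be lifted off the muscle?**

It means that the caliper jaws close on a distinct nodule with little more than skin around it. The situation that calls for caution is the cheek. There, when a single person tracks irradiated P029 tumors with earlier numbers visible, readings of about 100 mm³ often go with almost no tumor on CT, and only about 60% of a CT change is registered. One likely reason is that small tumors are buried in cheek muscle. Your tumors share the cell line and the threshold, but you can see them and feel their edges, so that concern gives you no reason to change the design.

**2. How should the tumors be measured and the mice allocated?**

Zero the calipers, lift the nodule gently, and measure its longest diameter and the width at right angles to it without squeezing. Calculate volume as length × width² / 2, so that a tumor measuring 8 by 5 mm comes to 100 mm³. Enroll mice within a size window chosen in advance, rank them by volume, and randomize within blocks of similar size. Measure two or three times a week using the same technique, ideally with one operator who does not know the treatments. Watch for ulceration and observe the approved humane limits.

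**3. How should growth be analyzed, and is anything extra required?**

Plot absolute volumes for every mouse, and divide each by that mouse's enrollment volume to obtain fold-change. Compare the arms with a model that accounts for repeated measurements, and report any animals removed early. The formula approximates volume, as it always does, but calipers are probably still a sensible standard for superficial flank tumors. There is no call here to add vehicle-injected mice or CT baselines. Enroll at 100 mm³ and carry out the caliper study as planned.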